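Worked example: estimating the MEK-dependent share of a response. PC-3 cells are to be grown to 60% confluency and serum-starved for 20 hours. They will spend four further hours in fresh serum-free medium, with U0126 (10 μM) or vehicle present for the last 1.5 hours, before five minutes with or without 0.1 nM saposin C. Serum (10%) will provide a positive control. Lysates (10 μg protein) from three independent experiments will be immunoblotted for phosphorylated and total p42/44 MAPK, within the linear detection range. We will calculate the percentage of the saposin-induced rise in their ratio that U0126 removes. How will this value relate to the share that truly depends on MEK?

Your estimate depends mainly on whether U0126 blocks MEK almost completely during the five-minute stimulus. Two millilitres at 10 μM contains 20 nmol, whereas a million cells hold roughly a few picomoles of MEK, so the target cannot use up the drug. There is no serum to bind it, and 90 minutes is ample for entry. The dose is over a hundred times the biochemical IC50 of about 0.07 μM, and inhibition is not competitive with ATP. Even with a cellular IC50 of roughly 0.5 μM, only about 5% of activity would remain. Feedback relief can increase upstream drive, but substantial breakthrough is unlikely with this short exposure and modest stimulus.

U0126 will also lower basal phosphorylation, since phosphatases turn over ERK phosphate within minutes, well inside the pretreatment. That could inflate the result if you compared saposin plus U0126 with the vehicle baseline, but your design supplies the matching baseline. For example, if the ratio rises from 1.0 to 3.0 with vehicle and from 0.10 to 0.20 with inhibitor, the rises are 2.0 and 0.10, giving 95% removal.

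An off-target effect could in principle remove a MEK-independent signal and make you overestimate the share. However, MEK1 and MEK2 are essentially the only kinases that dually phosphorylate the p42/44 activation loop, so there is little such signal to misassign. U0126 can also inhibit the MEK5 pathway, but ERK5 runs far above your bands.

Your value should therefore closely approximate the true MEK-dependent share, perhaps falling a few percentage points short through incomplete inhibition. Calculate it as 100 × (1 − rise with U0126 / rise with vehicle), taking each rise from its own unstimulated control. Given a clear saposin response, expect roughly 90–100%, with the true share being essentially all of the rise in p42/44 phosphorylation.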